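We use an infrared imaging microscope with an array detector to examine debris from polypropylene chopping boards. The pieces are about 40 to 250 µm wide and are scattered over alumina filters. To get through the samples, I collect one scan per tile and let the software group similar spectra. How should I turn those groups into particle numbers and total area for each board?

Totals taken straight from those groups will probably be too low, particularly for area. Infrared spectra weaken at edges, so rapid imaging can leave rims and entire pieces unassigned.

Photograph the filters, outline the particles automatically, and validate the outlines against hand-marked images. Identify each piece with one longer spectrum near its centre, then count the confirmed polypropylene and add up its photographed area.

The loss is not seen consistently across laboratories. Check yours by overlaying one infrared map on its photograph and remeasuring the visible pieces that it skipped.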